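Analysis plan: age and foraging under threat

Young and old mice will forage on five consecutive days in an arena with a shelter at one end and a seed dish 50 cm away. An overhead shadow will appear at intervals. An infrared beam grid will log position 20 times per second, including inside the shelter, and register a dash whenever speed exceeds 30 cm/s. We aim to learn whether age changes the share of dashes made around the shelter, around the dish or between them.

Destinations will be judged from each dash together with its surrounding track. A mouse is already moving before it crosses the threshold and keeps moving after it drops below. A 0.3 s dash near threshold spans about 9 cm, so a full crossing could be filed as activity at the dish. If age shifts where speed peaks, identical routes could receive different labels.

1. We will merge detections less than 0.8 s apart. Counts, speeds and durations will come from these unextended dashes.

2. We will extract positions from onset − w to offset + w, initially with w = 1 s, and plot the portions before, during and after in separate colors.

3. Each event will be labeled twice, from the dash and from the extended track, as shelter, dish, both or neither. Single-goal labels may include open floor. Zone order will distinguish retreats from outward trips.

4. For each labeling, we will fit log[P(category)/P(neither)] = age group × day + mouse-specific intercept and day slope. We will compare predicted probabilities, since coefficients can mislead if "neither" is rare at one age.

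5. Support for any particular w is limited. We will check when dash-aligned speed returns to baseline, film some sessions for confirmation, and repeat the analysis at half and double the chosen value.

6. Longer tracks touch more zones by chance, so we will also label equally long windows without dashes, matched for mouse, shadow period and starting zone. Windows overlapping a shadow onset or another dash will be flagged.

Both analyses will be reported, with the dash showing where mice move fast and the extended track showing their route. An age difference found only in the unextended labels will not be presented as a difference in destination.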